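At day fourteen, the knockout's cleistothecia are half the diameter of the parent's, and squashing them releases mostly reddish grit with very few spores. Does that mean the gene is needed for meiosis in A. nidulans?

Not on that evidence alone. It suggests the gene is needed for normal cleistothecial maturation or ascospore production, but slow development, sensitivity to aeration, a block before meiosis or faulty spore formation could all look like this. The grit may simply be pigmented debris.

I would work through these in order:

1. Rule out delay by sampling both strains again at days 21 and 28, counting spores from ten cleistothecia each. Check that their nutritional markers match too, since several auxotrophies impair fruiting even when growth looks normal.
2. Meanwhile, grow both on taped, ordinary unsealed and deep unsealed plates (40 to 45 mL per 9 cm dish), checking colony edges at four weeks. Strains lacking hmbB resemble yours but form a few full-sized, better-filled cleistothecia on deep unsealed plates, probably because they need moderate oxygen restriction. Your knockout may differ.
3. Find where development stops, which is the most direct test. Gently squash young cleistothecia at about days 6, 8 and 10, plus later ones for the knockout, and fix and stain with DAPI. Few or no croziers suggest an earlier defect. Asci stalled with one large nucleus point to meiotic entry or prophase, while eight nuclei without proper spores point to spore formation.
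4. Confirm that the deletion is responsible by restoring the gene, or at least examining two independent knockouts.
5. Cross it to a marked wild type. Fertile hybrid cleistothecia would mean the defect is recessive or specific to selfing, though they would not exclude a meiotic role.

For now, I would describe the phenotype as small cleistothecia with severely reduced ascospore production at day fourteen, stating the agar volume and sealing.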